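At a glance, I would take a mutation found in every winner of a protein selection to be the reason they won. But a neutral variant can dominate the library beforehand, possibly through an amplification bottleneck. Its descendants pick up different extra changes and pass for separate discoveries. What I take from this reading is that visible variety can disguise a common origin, making one piece of evidence look like many.

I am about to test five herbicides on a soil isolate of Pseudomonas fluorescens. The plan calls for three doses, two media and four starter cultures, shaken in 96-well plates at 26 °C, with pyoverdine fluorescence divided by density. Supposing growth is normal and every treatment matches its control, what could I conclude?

For all their variety, these cultures would have one physical setting. Anything that setting imposes would recur throughout and look like confirmation. My doses and media resemble the clones' extra changes, while the plate is their common ancestor. If wells cap production, perhaps for lack of oxygen, I might clear a herbicide that inhibits it elsewhere.

I could conclude only that I had detected no effect in microplate cultures. With P. aeruginosa, a negative can survive a change of medium and yet give way to substantial inhibition in flasks. Whether my isolate behaves that way needs checking.

Before writing anything broader, I'll retest all five at the highest screened dose that spares growth, using 5 mL in 50 mL flasks at 180 rpm. Plates will run alongside with the same inoculum, medium and temperature. With three biological replicates and separate solvent controls, I'll calculate treated-to-control ratios for each format. If the negative holds, both confidence intervals should exclude a meaningful change.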